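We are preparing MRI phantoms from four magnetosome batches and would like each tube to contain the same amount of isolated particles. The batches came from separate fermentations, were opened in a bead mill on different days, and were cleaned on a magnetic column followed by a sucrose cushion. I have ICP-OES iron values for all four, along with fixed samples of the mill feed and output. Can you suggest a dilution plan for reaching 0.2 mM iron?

Magnetite may account for just 25–45% of a magnetotactic cell's iron, and ICP-OES reads all of it. Cells that escape the mill can be captured magnetically and sink through sucrose, so tubes matched on iron may contain unequal amounts of free particles. Your least disrupted batch could be the most underdosed.

Start with the fixed samples. Add a permeant DNA dye, count the cells, and divide output by feed, allowing for dilution, to obtain the surviving fraction u. Then calculate:

Measured iron / free magnetosome iron = 1 + ku/[f(1 − u)].

Let f, magnetite's share of cell iron, span 0.25–0.45, since it shifts with growth conditions. Let k, the recovery of cells relative to particles, span 0–1. With 90% breakage and equal recovery, your nominal 0.2 mM would supply only about 0.14–0.16 mM as free magnetosomes.

These estimates are not validated corrections, so fix the material itself. Survey many low-magnification electron microscopy fields, and remill and repurify any batch showing bacteria. Once breakage is nearly complete and no cells remain, remeasure iron and dilute from those values.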